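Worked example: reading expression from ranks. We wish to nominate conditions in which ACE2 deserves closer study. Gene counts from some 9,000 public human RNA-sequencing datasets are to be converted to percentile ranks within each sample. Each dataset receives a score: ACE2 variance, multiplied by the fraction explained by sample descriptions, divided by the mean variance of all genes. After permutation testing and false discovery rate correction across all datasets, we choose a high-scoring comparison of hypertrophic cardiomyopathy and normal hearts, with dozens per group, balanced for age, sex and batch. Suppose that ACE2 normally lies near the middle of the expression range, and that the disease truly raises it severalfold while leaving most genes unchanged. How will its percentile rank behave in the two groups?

A percentile rank records how many other genes a transcript exceeds in the same sample, so it changes when that transcript overtakes its neighbours. Ranking can hide a large increase near the top, where few genes remain to be passed, and becomes erratic among the tied zero counts at the bottom. Near the middle of the expression range, genes are closely packed, and a severalfold rise passes many of them. Since most other genes are unchanged, they provide a nearly fixed scale.

The routine handling steps could still move ranks. Delay before freezing degrades RNA, poly(A) capture then favours the surviving 3′ ends, and amplification favours some base compositions over others. Diseased and normal hearts may also be procured differently, even when sequencing batches are balanced. To erase the signal, however, these effects would have to deplete ACE2 severalfold relative to similarly abundant transcripts, specifically in the diseased group. Nothing given suggests this, and ACE2 has an ordinary polyadenylated message. Differences in sequencing depth scale genes together and largely preserve their order.

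Choosing a high-scoring dataset is another concern, because selection favours effects that chance has enlarged, and false discovery rate correction does not remove that inflation. It would matter most for a weak effect in a small study. Here the severalfold increase is stipulated to be real and there are dozens of hearts per group, so selection might modestly exaggerate the separation but would not account for it.

ACE2 should therefore sit near the middle ranks in normal hearts and clearly higher in hypertrophic cardiomyopathy. As a rough illustration, if log10 expression has a standard deviation of about one across genes, a fourfold rise moves it from the 50th to around the 70th percentile. The exact shift depends on the distribution and the genes included, and is not itself a fold change, but it properly nominates this condition for closer study.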